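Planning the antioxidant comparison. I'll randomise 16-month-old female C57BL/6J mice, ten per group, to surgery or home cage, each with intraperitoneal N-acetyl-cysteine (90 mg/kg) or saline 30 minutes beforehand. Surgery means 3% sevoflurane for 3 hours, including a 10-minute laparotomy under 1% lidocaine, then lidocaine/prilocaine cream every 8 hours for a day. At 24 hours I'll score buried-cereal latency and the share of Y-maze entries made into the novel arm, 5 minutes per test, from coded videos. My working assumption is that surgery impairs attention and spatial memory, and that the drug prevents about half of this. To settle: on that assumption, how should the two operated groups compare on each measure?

Each score is the end of a chain running from treatment through brain function to movement. N-acetyl-cysteine is cleared within hours, so little remains at testing, and any benefit would mainly reflect less injury around the operation. For the cereal score, a mouse must then notice the odour, want the food, approach and dig. For the maze score, it must remember the arms from an earlier exposure with one arm closed, and then choose the unfamiliar one.

The main place for either signal to be diverted is movement, since a sore or sedated mouse could be slow with its cognition intact. To reverse or erase the comparison, however, this effect would have to differ substantially between the operated groups. Both receive the same incision, anaesthetic and analgesia. Sevoflurane is largely exhaled long before 24 hours, the local anaesthetics should cause little sedation, and this dose of N-acetyl-cysteine is unlikely to alter activity directly a day later. Some soreness may remain, but it should be modest and largely shared.

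At the final calculation, dividing novel-arm entries by total entries removes most of the influence of general activity, unless mice barely move. Latency retains contributions from appetite, smell and speed, so it is the less specific measure, and it loses any differences beyond 300 seconds. That ceiling would hide the benefit only if most mice in both groups timed out, which nothing here suggests. Total arm entries and the home-cage drug group provide checks on activity.

On the stated assumption, operated mice given N-acetyl-cysteine should find the cereal sooner and make a larger share of their entries into the novel arm than operated mice given saline. On each measure, they should lie roughly halfway between the operated saline group and the home-cage controls, with the saline group's novel-arm share closest to the chance level of about one third.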